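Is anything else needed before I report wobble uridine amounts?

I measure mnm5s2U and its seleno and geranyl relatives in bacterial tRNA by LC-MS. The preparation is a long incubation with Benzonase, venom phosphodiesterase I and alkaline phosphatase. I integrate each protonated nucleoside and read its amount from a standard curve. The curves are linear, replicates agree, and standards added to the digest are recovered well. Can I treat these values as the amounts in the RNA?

Not yet, because your ion list leaves out a form that may matter. With those enzymes, some of each target can emerge as an unidentified product about 154 Da above the nucleoside. Some also stays attached to the neighboring uridine. Pushing the digestion brings that dinucleotide down to several percent or less, but cleaving it apparently makes the +154 product too. Your spikes never had to be cut out of RNA, so they cannot test this loss.

First, pull these [M+H]+ traces, subtracting 2.015 if you switch to negative mode.

| Target | Nucleoside | +154 product | Dinucleotide |
|---|---|---|---|
| mnm5s2U | 304.096 | about 458.1 | 610.121 |
| mnm5se2U | 352.041 | about 506.0 | 658.066 |
| mnm5ges2U | 440.221 | about 594.2 | 746.247 |

Second, look at every retention time, as the forms may separate. Only the nominal shift is known, so begin at ±0.2 for the product and tighten around the mass you find.

Third, accept a peak only if its isotope pattern fits, it gives fragments of the modified base, and enzymes incubated without RNA do not produce it.

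Fourth, calculate total = A(free)/R(free) + A(+154)/R(+154) + A(dinucleotide)/R(dinucleotide), where A is area and R is response factor. Your curves supply only R(free). Borrowing it for the others gives a result you should call semiquantitative.

Fifth, change the enzyme amount and incubation length, and see whether the total stays put as the peaks shift in size. Better still, also digest a known quantity of an oligonucleotide bearing the modification.

Finally, if the additional forms are trivial, your present numbers stand. If they are sizable and you cannot calibrate them, validate a different digest, give lower bounds, or claim detection only.

This rests on qualitative negative-mode work from a single lab. The product's structure, origin and abundance are unsettled, so don't apply a blanket multiplier.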